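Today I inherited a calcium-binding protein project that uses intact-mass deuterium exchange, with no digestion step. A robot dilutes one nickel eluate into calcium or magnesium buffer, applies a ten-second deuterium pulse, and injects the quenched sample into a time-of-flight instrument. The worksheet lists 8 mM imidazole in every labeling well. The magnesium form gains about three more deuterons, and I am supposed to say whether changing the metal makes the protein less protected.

Ordinarily I would subtract the masses and let shared ingredients cancel, but that assumes imidazole affects both forms equally. If it perturbs only the magnesium form, every replicate will repeat the error and a calcium-only control will look clean.

I cannot predict that for this protein, so I will buffer-exchange it and program four conditions: each metal with and without imidazole, reproducing the original equilibration and labeling concentrations at matched pH. The magnesium-minus-calcium difference with imidazole, minus that difference without it, gives the bias. Only the imidazole-free difference belongs to the metal swap.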